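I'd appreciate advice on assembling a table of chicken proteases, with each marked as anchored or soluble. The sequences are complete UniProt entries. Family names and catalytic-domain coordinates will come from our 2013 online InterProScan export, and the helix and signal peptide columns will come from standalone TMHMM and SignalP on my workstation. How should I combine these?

Join the outputs by accession and classify as usual. Online InterProScan of that era could lose terminal helices from UniProt-identical queries, but your helix calls come from the standalone predictors, so that omission does not touch your table.

Use the domain coordinates to place each helix. A C-terminal one lying after the catalytic region favors anchoring, while an N-terminal one should be read against your SignalP column. Enter proteins with no anchor as predicted soluble, and go ahead with the table.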